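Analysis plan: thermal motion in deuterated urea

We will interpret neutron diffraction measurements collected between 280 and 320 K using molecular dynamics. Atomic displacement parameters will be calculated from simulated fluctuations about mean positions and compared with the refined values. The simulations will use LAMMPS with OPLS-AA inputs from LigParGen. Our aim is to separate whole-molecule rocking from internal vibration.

The inputs come from LigParGen, whose molecule-specific charges make it effectively distinct from tabulated OPLS-AA. Their greater strength probably explains why its urea crystal becomes dense and amorphous near room temperature. Small displacements could therefore describe a glass, even with acceptable minimized cell dimensions and cohesive energy.

Both parameter sets will first undergo at least 10 ns at each temperature and ambient pressure, in 5 × 5 × 5 supercells with independently scaled axes. We will extract displacements only where molecular positions and orientations retain the diffraction structure.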